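## A clean blot can hide a mixed pulldown

In lysates of cultured human cells, an antibody that looks isoform-specific on a Western blot can capture the sister splice isoform during co-immunoprecipitation (co-IP). Enough of the sister and partner proteins can come down to give visible bands even when the intended bait is absent. The usual IgG control misses this, so you can credit a partner to the wrong isoform. Before naming an isoform, repeat the pulldown in bait-knockout lysate.

## Why it happens

Capture of the sister does not require the bait. The likely reason is that the antibody recognizes residues the two share. Protein folding might explain why the blot stays clean, but so might weak binding that shows only after enrichment. The assays are not a like-for-like comparison, because a pulldown uses roughly 50 to 100 times more lysate and different binding conditions.

## Setting up the pulldown

A workable starting point is 1 mg of CHAPS lysate in 1 mL, rotated overnight at 4 °C with beads carrying 0.6 µg of antibody, alongside an equal amount of control IgG and 10 µg input lanes. Probe for the sister with a selective antibody even if it is undetectable in the input, because it can still appear in the pulldown. Use duplicate membranes when the isoforms migrate together. In wild-type lysate alone, a sister band cannot distinguish direct capture from mixed oligomers with the bait.

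Anyone assigning a partner to one isoform should run antibody and IgG pulldowns side by side from wild-type and bait-knockout lysates, blotting inputs and eluates for bait, sister and partner. If the partner vanishes from the knockout pulldown while remaining in its input, its recovery depends on the bait; if it persists above IgG, the isoform is unresolved.

An unresolved result does not rule out association with the bait. The first thing to try is another antibody validated by knockout IP. Also compare the sister's abundance in both inputs, because losing the bait can raise it markedly, which may exaggerate cross-capture.

## How far it holds

This is known for one anti-PKM2 antibody, Cell Signaling 4053, which brings down PKM1 and IP3 receptors from CHAPS lysates of HeLa cells. Check before relying on isoform specificity with other antibodies, cells, buffers or closely related proteins. The same antibody still distinguishes the isoforms on ordinary Western blots, and the usual co-IP controls remain reasonable when you capture through a tag or the bait has no close relative.

By default, probe every isoform pulldown for the sister, include knockout lysate, and name the isoform only when partner recovery depends on it.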